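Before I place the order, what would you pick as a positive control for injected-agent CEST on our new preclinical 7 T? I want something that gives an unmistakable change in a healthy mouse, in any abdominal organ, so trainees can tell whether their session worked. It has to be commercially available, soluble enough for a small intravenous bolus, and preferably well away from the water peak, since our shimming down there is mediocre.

I'd order aspirin DL-lysine and image the kidneys. It is silent in a tube, but esterases convert it within minutes to salicylate, at 9.6 ppm. It can give stronger kidney contrast than sodium salicylate itself, possibly because it binds albumin less.

1. Acquire baseline images at ±9.6 ppm with 6 µT saturation for 3 seconds, plus an unsaturated reference and a B0 map to correct for your shim.
2. Dissolve it freshly in sterile water at 300 mM (98 mg/mL) and slowly inject 100 µL through a tail vein catheter.
3. Repeat for an hour, expecting little at first and a peak at 30 to 40 minutes.

This is a high dose, so confirm tolerability and contrast at 7 T before training starts.

If nothing changes, have trainees check the bladder, since no contrast there either suggests a failed injection. A tube of buffered sodium salicylate beside the mouse checks the sequence.

Iopamidol (Isovue 370) is the gentler, better established fallback, though closer to water at 4.2 and 5.5 ppm. Inject 100 µL per 25 g, warmed, and scan at 3 µT for 20 minutes, watching the renal pelvis.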